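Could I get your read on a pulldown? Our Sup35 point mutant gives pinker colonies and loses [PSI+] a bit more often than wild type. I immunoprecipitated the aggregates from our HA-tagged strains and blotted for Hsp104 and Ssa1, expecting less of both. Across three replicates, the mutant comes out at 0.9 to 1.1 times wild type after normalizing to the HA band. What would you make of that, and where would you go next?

If the HA is on full-length Sup35, I'd take the result at face value. Three replicates between 0.9 and 1.1 argue against a large binding defect, provided the bands are in the linear range and well above untagged and [psi-] controls. That is compatible with your phenotype, because a pulldown measures association, and chaperones can bind a fiber normally yet fragment it poorly. If it's on a co-expressed NM fragment, leave the question open: even one copy carrying your mutation can sometimes mask differences in polymer size and chaperone binding.

Pinker colonies and more frequent loss suggest more soluble Sup35 and fewer seeds, so my best guess is less efficient fragmentation, perhaps because the fibers are tougher. Slower addition of monomer is the other main candidate.

I'd go next to SDD-AGE, using 1.5% agarose with 0.1% SDS, three independent clones, and weak and strong [PSI+] controls. Run the untagged pair beside the tagged pair, and trust the tag only if it preserves any size difference and the color and loss phenotypes. Larger mutant polymers would support poor fragmentation, whereas similar or smaller ones with more monomer would point toward slower growth of the fibers. Measure the soluble fraction, s, from the same lysates as the signal entering an SDS-PAGE gel after heating in SDS at 53 °C divided by that after 100 °C. Since anti-HA captures soluble Sup35 too, recalculate binding as chaperone / [captured Sup35 × (1 − s)].

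Then count propagons in the untagged strains by following curing in 3 mM guanidine hydrochloride, where earlier curing per generation indicates fewer seeds. Steady-state counts can miss a mild fragmentation defect, so also wash the drug out after about 12 hours, before cells cure, and look for slower seed recovery. If the polymers are larger, heat aliquots in 2% SDS from about 45 to 95 °C. Monomer release at a higher temperature would support tougher fibers.

Should those look normal, cytoduce the prion from the mutant back into a wild-type [psi-] strain. Staying pink would mean the mutation has selected a different variant, while returning to the original color would implicate the mutant protein itself. I'd repeat this pulldown only if the tag fails those checks, using HA between the M and C domains of full-length Sup35. Otherwise, probe any leftover eluate for Sis1, which is also needed for fragmentation.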